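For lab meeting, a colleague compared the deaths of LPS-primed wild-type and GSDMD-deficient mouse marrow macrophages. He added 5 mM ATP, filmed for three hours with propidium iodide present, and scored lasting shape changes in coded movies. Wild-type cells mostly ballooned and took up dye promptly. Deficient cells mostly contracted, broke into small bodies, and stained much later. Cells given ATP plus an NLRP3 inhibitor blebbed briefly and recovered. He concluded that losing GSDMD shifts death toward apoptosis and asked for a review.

His reading is sound. The main thing to check in this kind of experiment is which activator went into the wells. With nigericin, GSDMD-deficient macrophages can appear swollen and necrotic even as apoptotic caspases are cleaved, most likely owing to the ionophore's osmotic action. Visual scoring then misses apoptosis. Not every laboratory sees this, so anyone adopting nigericin should test it beside ATP in their own cultures.

He used ATP, so there was no ionophore to distort the shapes. ATP does cause brief blebbing, but he counted only lasting changes, and the inhibitor wells indicate that the deaths depended on NLRP3. The dye agrees with his calls, since the fragmenting cells kept their membranes intact until much later.

He should finish the analysis as planned. Cells that contracted and fragmented before staining remain in the apoptotic category, with their late staining recorded as secondary necrosis. Cells that ballooned as dye entered belong under primary lysis. He can divide each count by the number of cells tracked and present those fractions for each independent preparation.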